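How much does a blank stain prove? I've been reading about trypanosomes, parasites wrapped in tightly packed protein. Fix them warm, and antibodies can fail to find proteins under that wrapping, though the wrapping itself stains well. It probably becomes cross-linked into a lid, whereas cold fixation leaves gaps.

Malaria workers have a similar problem. A surface antibody that finds parasites on unfixed mosquito guts can find none after paraformaldehyde, probably because the fold it recognises has changed. Both targets stay put while losing the ability to be recognised, and routine controls look fine.

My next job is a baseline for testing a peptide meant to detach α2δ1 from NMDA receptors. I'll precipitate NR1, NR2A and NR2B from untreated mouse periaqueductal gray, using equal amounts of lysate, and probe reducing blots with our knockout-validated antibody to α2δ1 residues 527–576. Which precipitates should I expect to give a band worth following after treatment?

This baseline trusts one epitope to be equally recognisable whichever partner the protein comes down with. I use no fixative, but cells modify α2δ1 themselves, and partners may sort those forms into different tubes. My input band could reassure me as emptily as the stained trypanosome coat. I might then drop two real associations from the peptide experiment.

The analogies don't say which two. The limited evidence for this antibody says to expect a band with NR2A and almost none with NR1 or NR2B, although α2δ1 is in all three. Different glycosylation may be responsible. I can digest a portion with PNGase F beside a mock, but only recovered signal would support that idea, and I can't count on it.

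So every eluate, baseline and treated, gets replicate blots for the α2 N terminus and δ1, each with input and IgG. I'll follow every partner whose baseline is reproducibly above IgG with both.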